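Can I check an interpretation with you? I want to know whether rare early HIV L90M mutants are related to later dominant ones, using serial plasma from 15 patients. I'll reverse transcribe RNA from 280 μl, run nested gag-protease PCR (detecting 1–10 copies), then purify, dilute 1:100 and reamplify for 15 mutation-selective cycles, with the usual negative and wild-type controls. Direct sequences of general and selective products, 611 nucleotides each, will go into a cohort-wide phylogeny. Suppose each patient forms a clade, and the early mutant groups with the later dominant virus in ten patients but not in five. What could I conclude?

My first thought is that a PCR detecting 1–10 copies could pick up another patient's virus, making an early mutant look like an independent lineage. To explain the five discordant cases, though, that foreign template would have to dominate their selective products. Those sequences would then fall in the donor's clade, or outside the patient's clade if they came from a laboratory strain. Since every patient forms a clade, I can reasonably dismiss that explanation.

Carry-over from a patient's own later sample would escape that check and could mimic the ten matches. However, it would have to happen repeatedly, in the matching patient each time, while sparing the negative controls and other patients. I think that is unlikely unless each patient's time points were processed together, and early sequences identical to much later ones would be the warning sign.

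I also wonder whether the groupings reflect ancestry or just shared drug selection. L90M itself is only one site in 611, and gag supplies additional variation, but several convergent resistance changes could sway a shallow branch. I would exclude primer-derived bases and check that the groupings retain support without the resistance codons. Each direct sequence is also a consensus, so it describes the main early mutant population and can hide rarer ones.

Given supported branches, I would conclude that in ten of the 15 patients the early minority L90M virus was closely related to the later dominant virus, consistent with that lineage persisting and expanding. In the other five, the early mutant detected belonged to a different lineage within the same patient, and the later virus probably arose separately or from an unsampled mutant, with recombination also possible. So early rare mutants often, but not always, foreshadow the dominant resistant population, although the tree shows relatedness without proving direct descent.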